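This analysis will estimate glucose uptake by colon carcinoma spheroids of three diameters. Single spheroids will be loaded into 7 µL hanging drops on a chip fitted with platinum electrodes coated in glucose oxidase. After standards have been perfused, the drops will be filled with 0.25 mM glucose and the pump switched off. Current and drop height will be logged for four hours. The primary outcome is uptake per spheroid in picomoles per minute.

**Qualification.** Retained hydrogen peroxide can sustain the current while glucose falls, so slope conversion may understate uptake. Enzyme-free hydrogel electrodes will monitor each drop, with calibration before and after. Slope conversion is permitted where their signal remains relatively small and spheroid-free drops give the expected concentration after evaporation.

**Estimation.** Where peroxide contributes appreciably, we will use kinetics instead.

1. A stopped-flow recording of peroxide alone will supply the clearance constant kP.
2. Heights will supply the volume, V(t) = V0 − Et.
3. Background-subtracted current I will be fitted as I·V/V0 = a·exp(−kP·t) + c·exp(−kt).
4. The enzyme constant, approximately S/(F·V0) for a thin coating with half its peroxide collected, will be subtracted from k to give kS. S denotes calibration slope and F denotes Faraday's constant.
5. Uptake will equal kS·C0·V0·exp(−kt), where C0 is starting glucose.

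**Verification.** Similar drops should agree on kP. The model presumes mixed drops, linear sensors, and first-order uptake, and it has not been independently validated. Endpoint glucose assays will therefore check absolute rates.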